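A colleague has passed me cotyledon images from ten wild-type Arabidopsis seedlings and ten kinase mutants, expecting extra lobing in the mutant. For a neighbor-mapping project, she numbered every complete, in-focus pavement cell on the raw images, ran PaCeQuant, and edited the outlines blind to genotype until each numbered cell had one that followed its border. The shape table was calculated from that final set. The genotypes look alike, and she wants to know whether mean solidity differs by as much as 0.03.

The natural first move is to average solidity for each seedling and compare the genotypes directly. Before doing that, I should consider how cells got into the table.

A direct comparison can mislead when the software decides which cells are measured. Large, highly lobed cells may be missed or split, so a more-lobed mutant loses its most distinctive cells and drifts toward wild type. A null result then needs checking against outlines of independently chosen cells.

Here, however, she listed every eligible cell from the raw images, and each has a verified outline. Any cell the software struggled with was repaired and included. Tracing another sample would only remeasure cells I already have, so I will go ahead with the ordinary analysis.

1. I will attach the seedling and genotype labels to each row and keep solidity (area / convex hull area) as the primary outcome. Lower values generally mean more lobing.
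2. I will average the cells within each seedling, giving ten values per genotype, since cells from one plant are not independent replicates.
3. I will plot those means to see their spread and any unusual seedlings.
4. I will calculate mutant minus wild type, with a Welch 95% confidence interval.
5. I will summarize area and circularity (4π × area / perimeter²) in the same way as secondary outcomes.
6. I will compare the solidity interval with her threshold. If it lies wholly between −0.03 and +0.03, I can report that a difference of that size is excluded. If it lies wholly beyond either limit, there is a meaningful change. If it crosses a limit, her question remains open and more seedlings would help.

She will get the plot, the estimate and its interval, all from the existing table.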